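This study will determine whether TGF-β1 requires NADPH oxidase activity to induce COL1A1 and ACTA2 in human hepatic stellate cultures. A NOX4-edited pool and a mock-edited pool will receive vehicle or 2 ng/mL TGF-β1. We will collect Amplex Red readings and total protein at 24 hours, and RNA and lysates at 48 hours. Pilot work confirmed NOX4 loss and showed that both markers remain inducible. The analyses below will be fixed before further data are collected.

The primary comparison will be absolute H₂O₂ / (mg protein × hours) across all four groups. Within-genotype normalisation would conceal a knockout that lacks the induced rise but has an elevated, NOX1-sustained baseline. Because NOX1 expression can remain level while shared p22phox increases, we will also quantify partner subunits. Preserved markers will be interpreted only after transient NOX1 silencing in the knockout, with a fall in both peroxide and induction indicating continued oxidase dependence. Evidence across laboratories is mixed, so anyone applying this plan should verify compensation in their own cultures.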